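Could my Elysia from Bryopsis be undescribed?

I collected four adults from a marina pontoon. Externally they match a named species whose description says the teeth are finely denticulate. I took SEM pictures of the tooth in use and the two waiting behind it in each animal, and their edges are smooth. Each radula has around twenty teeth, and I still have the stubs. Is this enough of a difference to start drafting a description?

Best answer: Not yet. Put the stubs back in and look at the remaining teeth, including the whole descending limb. People skip those as worn, but an old tooth can be denticulate while the working tooth is smooth. Three neighbours out of twenty could easily miss that.

With both limbs exposed in side view, take an overview and number the teeth each way from the active one. Get close-ups along every fully formed edge you can reach. Log position, damage and state, tilting before you call anything smooth. An obscured, dirty or broken edge is unscorable. For each slug, give the denticulate count over the scorable count, limb by limb.

One clearly denticulate tooth shows that the animal makes denticles, which would undo your supposed difference. In that case, write "smooth or finely denticulate within one radula" and figure both states. How common this is remains unknown, so check all four adults. If neither limb has denticles, report smooth with your coverage and resolution. Either way, compare tooth tips, pericardium, dorsal sinuses, reproductive anatomy and DNA before naming anything.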